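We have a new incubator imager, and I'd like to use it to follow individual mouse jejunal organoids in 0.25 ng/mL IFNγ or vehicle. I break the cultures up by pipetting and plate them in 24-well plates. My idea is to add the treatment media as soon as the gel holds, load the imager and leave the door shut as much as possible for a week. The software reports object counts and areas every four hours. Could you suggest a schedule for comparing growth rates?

Every growth track begins with an injured fragment, and even 0.25 ng/mL IFNγ can stop freshly broken fragments from establishing. After 90 minutes of recovery, that dose no longer lowers establishment. Your schedule could make a tolerated dose look inhibitory, and frequent imaging cannot restore the lost organoids. Vehicle wells cannot correct the loss, since it requires injury and cytokine together.

1. Pool the fragments, note the disruption time and seed about 100 per 30 µL Matrigel dome.
2. Cover each set dome with 500 µL of cytokine-free EGF, Noggin and R-spondin medium (ENR), and start imaging.
3. Leave all wells for the same interval, at least 90 minutes. This step matters most. I would wait 24 hours, then register the established organoids as your baseline.
4. On day 1, change to ENR with IFNγ or vehicle. Refresh it on day 3.
5. Open the imager again on day 5 to restore plain ENR. Five days of exposure can deplete Lgr5-positive stem cells despite early proliferation. Four days is a practical choice, though not proven safe.
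6. On day 6, take viable counts as your measure of establishment and survival, and use the area tracks for growth.
7. Split all wells equally on day 7. On day 10, divide treated counts by vehicle counts to obtain relative growth.

Reserve some wells on your first plate for immediate IFNγ and immediate vehicle, because the timing evidence is limited. For each arm, divide viable organoids by fragments seeded. A deficit only with immediate dosing indicates injury-dependent toxicity. If the delayed arm suffers too, extend recovery or reduce the dose.

Counts may be unchanged in complete ENR. To look for growth support, omit EGF and add an EGF-neutralizing antibody, or give 10 ng/mL IL-10 with the delayed IFNγ and include an IL-10-only control.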